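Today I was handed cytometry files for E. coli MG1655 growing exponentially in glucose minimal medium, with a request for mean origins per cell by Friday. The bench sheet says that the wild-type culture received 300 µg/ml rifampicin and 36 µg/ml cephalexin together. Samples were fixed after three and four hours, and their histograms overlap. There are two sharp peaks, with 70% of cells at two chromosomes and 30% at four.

Could late initiations be hiding in these peaks? That is the worry with chloramphenicol, which lets origins keep firing after translation stops and so yields only an upper bound. Reports of that effect are mixed, and anyone using that drug should check it against rifampicin on a split culture.

These cells, however, already received rifampicin with cephalexin. Their DnaA is normal, and the matching histograms show that replication finished. I can use the ordinary weighted mean: 2 × 0.70 + 4 × 0.30 = 2.6. I will report 2.6 origins per cell.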